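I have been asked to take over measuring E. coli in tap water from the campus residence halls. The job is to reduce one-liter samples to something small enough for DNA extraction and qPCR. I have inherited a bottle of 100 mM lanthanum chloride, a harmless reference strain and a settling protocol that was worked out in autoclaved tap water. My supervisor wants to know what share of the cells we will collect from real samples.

Most people would run the inherited protocol unchanged and, if capture disappointed, adjust the pH. I should do neither. Lanthanum that works after autoclaving can fail to enrich cells at all in fresh tap water, and shifting pH between 7 and 9 does not rescue it. Bicarbonate is what helps, probably by supplying alkalinity, although that explanation is unproven.

My pilot must therefore use unautoclaved water from the halls.

1. I will spike one-liter portions with the reference strain at 10⁶-10⁷ CFU per liter.
2. I will dissolve sodium bicarbonate to 0, 10 or 20 mM, in replicate. The intended working dose is 20 mM, or 1.68 g per liter. I cannot assume that doses below 10 mM would do.
3. Only then will I add 2 mL of lanthanum stock per liter, giving 0.2 mM.
4. I will mix for 20 minutes and allow 60 minutes for settling.
5. I will remove the upper 90%, keep an aliquot and homogenize what remains.
6. I will record each phase's volume (V) and measure its target DNA concentration (C).

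Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

Keeping a tenth of the water gives about 10% with no capture whatsoever, however convincing the flocs look. I want more than 60%. If either phase is negative, the efficiency is undetermined and I will repeat with a larger spike.

With bicarbonate, I can hope to collect over half of the E. coli at this spike level. The evidence is thin, though, and sparse samples may give poorer capture or nondetects, so I will check lower levels too. Before reporting cell numbers, I also need overall recovery against a directly extracted spike. If capture remains poor, I will use membrane filtration.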